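The customary clip on a pregnant rat's aorta nearly stops downstream flow when placed. Days later, tissue flow deficits look milder, probably because the circulation compensates. Whenever a system can recover, a delayed reading may understate the original effect.

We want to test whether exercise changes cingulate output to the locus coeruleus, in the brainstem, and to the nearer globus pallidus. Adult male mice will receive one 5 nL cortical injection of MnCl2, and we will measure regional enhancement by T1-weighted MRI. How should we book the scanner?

Here too, a single intervention starts a response that can subside before anyone looks.

| Rat | Mouse |
|---|---|
| Clip placement | Injection |
| Early flow deficit | Early enhancement |
| Probable compensation | Probable clearance as the source empties |

Waiting a day for the distant target would understate its enhancement and could hide an exercise effect. Unlike the rat's flow deficit, however, enhancement needs hours to develop, so an immediate reading won't do.

Distance is a poor guide to timing. The locus coeruleus enhances by 6 h and declines by 24 h, while the pallidum keeps gaining, possibly through synaptic relays. Book scans before injection and at 30 min, 6 h and 24 h. Express enhancement relative to 30 min, and compare groups at both later times.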